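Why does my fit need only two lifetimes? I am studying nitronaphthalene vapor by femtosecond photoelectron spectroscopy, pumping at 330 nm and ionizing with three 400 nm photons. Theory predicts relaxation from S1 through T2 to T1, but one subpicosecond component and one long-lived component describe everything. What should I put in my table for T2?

The customary entry is "too short-lived to accumulate", but that assumes you could detect T2. Ionization tends to preserve the hole, so a state with a deep hole may require a cation state beyond your reach, hiding even a slow step.

For every state, remove the excited electron from its calculated configuration to identify that cation. Subtract their energy gap, at the excited state's geometry, from your 9.3 eV. Check triplets lacking low-lying singlet counterparts especially carefully. If little or nothing remains, leave the lifetime unassigned until you have extreme-ultraviolet or transient absorption data.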